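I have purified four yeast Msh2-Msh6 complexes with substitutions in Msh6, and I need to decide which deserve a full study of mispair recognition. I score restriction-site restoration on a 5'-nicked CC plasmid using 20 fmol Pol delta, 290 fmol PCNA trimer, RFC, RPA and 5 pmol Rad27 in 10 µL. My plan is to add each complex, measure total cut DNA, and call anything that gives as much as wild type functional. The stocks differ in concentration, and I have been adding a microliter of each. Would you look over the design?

Give each complex its own nuclease-free lane, and match their molar amounts. Total cut DNA alone can misclassify them because Msh2-Msh6 both supports repair and suppresses a second route to your signal, strand displacement by Pol delta. A complex that has lost its PCNA interaction may leave plenty of cut DNA simply by allowing displacement.

1. Measure the stocks and use about 380 fmol of each complex, with matched buffer. This gives roughly 1.3 complexes per PCNA trimer. Equal volumes would give different ratios and therefore different backgrounds. Titrate wild type to confirm near-complete suppression in your hands.

2. Run the polymerase mix alone and with Rad27. Then run each complex with and without Rad27. Include wild type and, if available, known mispair-binding and PCNA-binding mutants.

3. Read the lanes without nuclease first. Wild type should take the polymerase-only signal almost to zero. A mispair-binding mutant should do the same, while a PCNA-binding mutant should leave much of it. An empty lane thus reports PCNA interaction and does not certify recognition.

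4. Check empty lanes by adding excess PCNA or reducing the complex. Product should reappear.

5. Record mature product separately from total cut DNA. One slow, flap-bearing fragment beside a normal partner marks displacement. Mature product has both expected sizes.

6. For each complex, subtract its own nuclease-free value from its value with Rad27, and compare that gain with wild type. A shared polymerase-only blank would oversubtract wherever suppression occurs.

Prioritize complexes that suppress normally but fail to regain mature product with Rad27. They behave like recognition mutants, although a direct binding assay is needed to confirm the defect. For those that fail to suppress, check PCNA binding and protein quality first. Interpret their mature bands cautiously, because Rad27 can generate some mature product even without Msh2-Msh6.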